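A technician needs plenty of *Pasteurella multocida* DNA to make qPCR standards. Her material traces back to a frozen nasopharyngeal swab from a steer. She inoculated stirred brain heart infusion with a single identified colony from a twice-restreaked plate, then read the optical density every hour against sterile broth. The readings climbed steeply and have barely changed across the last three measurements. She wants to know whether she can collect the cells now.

Start with what produces the reading. Within the instrument's linear range, each species scatters light roughly in proportion to its biomass. The blank-corrected optical density at time t is therefore

OD(t) ≈ k₁B₁(t) + k₂B₂(t) + … + kₙBₙ(t),

where each B is one species' biomass per milliliter and each k converts it to optical density. The change between two readings is

ΔOD ≈ k₁ΔB₁ + k₂ΔB₂ + … + kₙΔBₙ.

A flat total does not generally mean that every species has stopped. One that contributes a thousandth of the signal can triple while raising the total by only 0.2%. This matters when a whole swab goes into broth, because *P. multocida* and *Histophilus somni* can keep increasing for hours after the community levels off. The harvest time must then come from species-specific qPCR curves in known-positive swabs.

This flask, however, received one purified colony. With n = 1, the expression reduces to

ΔOD ≈ k₁ΔB₁.

The total curve is already the target's curve. Its plateau means that *P. multocida* biomass has stopped rising, and the ordinary harvest rule holds.

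1. Dilute an aliquot into the instrument's linear range, subtract the blank and multiply by the dilution factor. Repeat at the next reading if the earlier ones were too dense, since saturation can imitate a plateau.
2. Streak a loopful on blood agar as the routine purity check.
3. Pellet the cells in early stationary phase. Further waiting offers little extra material.
4. Extract the DNA and measure it with a fluorescent dye assay.
5. Calculate genome copies as DNA mass in grams × 6.022 × 10²³ ÷ (genome length in base pairs × 660), and prepare the dilution series.

She can harvest on the optical density plateau without running a qPCR time course.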